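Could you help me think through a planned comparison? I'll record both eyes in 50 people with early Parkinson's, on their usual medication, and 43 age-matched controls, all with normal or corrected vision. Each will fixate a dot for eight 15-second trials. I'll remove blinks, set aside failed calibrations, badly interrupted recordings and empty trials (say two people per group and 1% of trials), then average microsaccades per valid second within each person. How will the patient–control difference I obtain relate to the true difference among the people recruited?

Dividing each person's microsaccade count by their valid recording time gives a rate that allows for time lost to blinks and interruptions. Someone who blinks less, as people with Parkinson's often do, contributes more seconds without automatically getting a higher rate. Averaging within each person first also gives everyone equal weight. With up to two minutes each, at roughly one or two microsaccades per second, you will have about 100 to 200 events per person, so counting noise should be modest beside the differences between people.

The exclusions could distort the comparison if those set aside were unusual, for example if the patients hardest to calibrate also had the least stable fixation. However, you are losing only 2 of 50 patients and 2 of 43 controls. As a rough calculation, if the two excluded patients differed from the rest by 0.5 microsaccades per second, omitting them would shift their group's mean by 0.02 per second. A similar shift in the opposite direction among controls would bring the total to only about 0.04. Dropping 1% of trials matters even less: even if they were true zeros, rates would rise by only about 1%.

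Your difference should therefore closely match the true difference among the people recruited, with patients on their usual medication, apart from ordinary measurement scatter. Report it with a confidence interval and the number excluded from each group.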